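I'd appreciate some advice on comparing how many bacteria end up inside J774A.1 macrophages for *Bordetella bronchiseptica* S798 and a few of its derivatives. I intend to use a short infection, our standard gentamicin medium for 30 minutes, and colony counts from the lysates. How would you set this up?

Run as it stands, your assay could report bacteria as internalized when they simply outlasted the antibiotic. Standard medium usually contains 100 µg/mL, whereas a complete 30-minute kill of S798 appears to need about 1 mg/mL, an estimate with only informal support. Wild-type recovery after an unspun one-hour infection is roughly 0.01%, so very little background can blur strain differences.

Start without macrophages. Treat each strain's full inoculum in assay medium with 0, 0.1, 0.3 and 1 mg/mL for 30 minutes. Wash, then plate enough to detect numbers well below your weakest intracellular signal. Look for blank plates alongside a growing untreated control.

For the infection, skip centrifugation and allow one hour at up to about 100 bacteria per cell. Before lysis, confirm that lactate dehydrogenase release resembles that of uninfected wells, because broken membranes expose internalized bacteria to the drug.

What lets these bacteria survive the ordinary dose? That is still unknown. Go with the lowest concentration that clears all your strains. If none does, treat for longer and repeat both checks.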